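Inducible T7 polymerase is used to measure how well silencing shields yeast DNA from transcription. Two hours after induction, the shielding is strong. With continuous induction, much of it seems to disappear, possibly because the abundant enzyme takes advantage of fleeting openings as generations pass.

The surface marker CD69 is used to compare the sensitivity of T cell receptors. It can separate them at four hours, yet show a tie next morning, once the weaker response has reached the same plateau. Both assays give an answer that depends on how long the system has had to change.

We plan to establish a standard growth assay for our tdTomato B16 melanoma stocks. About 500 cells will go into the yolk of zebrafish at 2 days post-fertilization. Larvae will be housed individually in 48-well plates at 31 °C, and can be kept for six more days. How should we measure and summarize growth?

Time in the larva corresponds to time under induction or stimulation, and using all of it could similarly conceal the effect. B16 burden can rise to about 170% by day 3 and fall steeply by day 4, so a healthy stock might be rejected on its final image. We cannot just adopt an early reading, however. Findings vary by lab, and yolk can give growth, stasis or steady loss with cells that do well at other sites. Establish our own curve first.

1. Inject the same suspension into yolk or perivitelline space, using more than ten larvae per site at 31 °C.
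2. Image daily, recording larval age and time since injection.
3. Sum area times mean fluorescence over all deposits, and confirm that this scales with injected cell number.
4. If burden falls, compare a tolerated dexamethasone dose with vehicle. Rescue would suggest host immunity.
5. If there is a peak, standardize on that day and report peak/start and final/peak. Otherwise, report final/start.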